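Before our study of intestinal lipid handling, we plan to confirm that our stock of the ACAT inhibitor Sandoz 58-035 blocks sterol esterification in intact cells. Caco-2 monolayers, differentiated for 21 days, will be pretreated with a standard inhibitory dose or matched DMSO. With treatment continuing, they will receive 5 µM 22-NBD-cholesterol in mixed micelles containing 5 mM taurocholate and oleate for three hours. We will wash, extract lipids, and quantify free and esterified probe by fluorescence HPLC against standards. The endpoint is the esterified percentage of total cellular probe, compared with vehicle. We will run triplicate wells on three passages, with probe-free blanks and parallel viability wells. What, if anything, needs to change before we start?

You want to know whether this stock blocks esterification in intact cells, and you are asking with a sterol that carries a bulky fluorophore in place of its normal side chain. Esterification assays were built around labeled cholesterol, so the question is whether that substitution breaks the link to ACAT.

The probe is more water soluble than cholesterol and can enter cells without depending much on NPC1L1. That would matter if you were testing an absorption inhibitor. Here it only has to reach the endoplasmic reticulum and be acylated. It retains the 3-beta hydroxyl and is accepted by both ACAT1 and ACAT2, so the isoform balance in your monolayers should not undermine the test.

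Its brightness also depends on its surroundings, which makes whole-cell fluorescence easy to misread when oleate builds lipid droplets. Extraction and HPLC against standards remove that problem. Expressing ester as a percentage of cellular probe likewise allows for modest differences in uptake or cell number.

Differentiated Caco-2 cells can export esters in lipoproteins, but over three hours I would expect most to remain inside, and export is unlikely to mimic strong inhibition. Another acyltransferase could contribute some ester, though nothing here suggests it would dominate. Oleate supplies the acyl donor and should widen the gap between treatments, while keeping the inhibitor present prevents recovery during labeling.

Taurocholate at 5 mM in mixed micelles is generally tolerated by mature monolayers, and your viability wells address the possibility that injury lowers esterification. The blanks cover native fluorescence, and three passages should be enough for the large effect expected, with passage as the unit of replication.

I would start as planned, with no changes. When reading the first run, confirm that the vehicle ester peak is far enough above the quantification limit to reveal a large fall. I am fairly confident that an active stock will markedly reduce the esterified percentage.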